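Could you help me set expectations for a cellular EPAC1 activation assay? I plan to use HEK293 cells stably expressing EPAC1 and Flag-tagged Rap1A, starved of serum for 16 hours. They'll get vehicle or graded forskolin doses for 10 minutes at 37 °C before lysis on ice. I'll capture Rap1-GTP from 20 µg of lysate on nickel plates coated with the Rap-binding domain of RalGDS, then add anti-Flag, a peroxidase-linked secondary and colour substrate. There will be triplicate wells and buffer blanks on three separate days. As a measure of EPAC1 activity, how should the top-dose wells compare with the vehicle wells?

Forskolin stimulates adenylyl cyclase, and the resulting cAMP activates EPAC1, which loads Rap1A with GTP. Ten minutes is a suitable interval, and serum starvation should lower basal activation.

One concern is that cAMP also activates PKA, which can influence Rap1 independently. To change the interpretation, that route would have to rival the direct action of overexpressed EPAC1, which is unlikely in this line. Matched cells lacking the EPAC1 construct would measure its contribution.

A second is that buffer blanks do not account for Flag-Rap1A sticking to the wells regardless of its nucleotide. Such background would reduce the fold change, but would have to overwhelm specific capture to hide it. That is unlikely with blocked, washed wells, and GDP-loaded lysate would define the floor. Cold lysis in a magnesium-containing buffer without strong chelators or high reductant concentrations should preserve both Rap1-GTP and the nickel surface.

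The top-dose wells should therefore give clearly higher blank-corrected absorbance than vehicle, with intermediate doses rising towards a plateau. A rough expectation is 1.5- to 3-fold, depending on basal activity. This can reasonably be read as increased cellular EPAC1 activity, although the ratio reflects the balance of Rap1 activation and inactivation.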